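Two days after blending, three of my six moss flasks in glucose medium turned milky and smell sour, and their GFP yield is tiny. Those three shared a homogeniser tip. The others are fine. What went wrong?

The three flasks are almost certainly contaminated, most likely with bacteria carried on the shared homogeniser tip. Milky medium and a sour smell within two days mean that something is growing quickly on the glucose and making acid. That also explains the yield, since the moss is stressed, GFP fluorescence falls below about pH 6, and microbial proteases may degrade the product.

Either the tip was inadequately sterilised, or it spread microbes from the first culture it touched. A starter can carry bacteria unnoticed in mineral medium until it meets sugar.

1. Examine a drop of medium at 400x, ideally with phase contrast. Tiny rods or cocci indicate bacteria, while larger budding ovals indicate yeast. The cleanup is the same for both.

2. Autoclave the three cultures and exclude their yields. Antibiotic rescue is rarely worth the time.

3. Dismantle the tip, scrub out trapped tissue, check for worn seals, and autoclave it wrapped at 121 °C for 20 minutes, if it is rated for that. An ethanol dip will not sterilise the inside of the shaft.

4. Spot the starters, the three healthy cultures and some unused medium onto LB agar and moss agar with glucose. If the tip is still unwashed, plate a sterile water rinse of it too. Incubate at 25 to 30 °C, check after two or three days, and keep the plates for two weeks. Growth from a starter means that it needs replacing, while clean starters and medium point to the tip or handling.

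5. Restart from a culture that tests clean, or from an agar backup. Use a separate sterile tip for each culture and plate a drop at every blending.

If an affected line is irreplaceable, save some tissue before autoclaving, wash it well, and grow small pieces on sugar-free agar with about 100 to 250 mg/L cefotaxime, which works only against bacteria. Pick clean filament tips and retest them without antibiotic.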